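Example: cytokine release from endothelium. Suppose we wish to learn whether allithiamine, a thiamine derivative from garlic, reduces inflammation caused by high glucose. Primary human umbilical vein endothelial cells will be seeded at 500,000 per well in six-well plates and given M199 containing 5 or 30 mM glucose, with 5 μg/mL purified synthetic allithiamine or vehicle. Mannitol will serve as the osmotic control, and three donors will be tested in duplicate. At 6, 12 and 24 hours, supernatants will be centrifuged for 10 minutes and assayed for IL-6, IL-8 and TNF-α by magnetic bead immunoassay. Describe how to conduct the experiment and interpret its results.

If this experiment gave you a false anti-inflammatory result despite good vehicle and mannitol controls, the likeliest hidden step would be cell loss. Fewer healthy cells secrete less, and centrifuging the supernatant discards the detached cells that would reveal it. Your dose is about 14 μM, however, which is modest for a lipophilic thiamine disulfide. Such compounds are reduced to thiamine inside cells and are generally well tolerated, and synthetic material avoids the reactive contaminants of garlic extract. Explaining a 30 to 50% cytokine fall would take comparably extensive damage within a day. That is unlikely, and it should show in the monolayer and in your 5 mM glucose plus allithiamine wells.

A more ordinary limitation is that these cells release very little TNF-α. Values near the detection limit cannot demonstrate suppression, so expect IL-6 and IL-8 to carry the interpretation.

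You can run the experiment as planned. Let early-passage cells form a confluent monolayer, then replace the medium with equal volumes containing matched serum, supplements and solvent. Allow for the glucose already in M199, and use 5 mM glucose plus 25 mM mannitol as the osmotic control. Use separate wells for each time point, inspect them at harvest, spin the supernatants cold and freeze aliquots at −80 °C. Assay each donor's samples together, diluting IL-8 if necessary, and compare conditions within donors. Cell protein or LDH release from the same wells will cheaply document cell health. First establish that 30 mM glucose raises cytokines above both normal glucose and mannitol, most plausibly at 12 to 24 hours. If allithiamine reduces that rise while sparing baseline release, conclude that it attenuates glucose-induced inflammatory secretion. A similar proportional fall at both glucose levels suggests general suppression, while no glucose response leaves the question untested.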